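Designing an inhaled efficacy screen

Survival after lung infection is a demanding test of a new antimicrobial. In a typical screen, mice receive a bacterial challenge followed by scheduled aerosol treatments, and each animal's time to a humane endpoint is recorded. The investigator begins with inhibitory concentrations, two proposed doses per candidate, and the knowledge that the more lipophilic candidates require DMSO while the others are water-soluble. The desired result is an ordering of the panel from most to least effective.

It is tempting to standardize the panel on 10% DMSO and subtract a single control. That subtraction assumes the solvent does the same thing whatever drug and dose accompany it. For water-soluble silver compounds, this appears to be false. A high dose that protects well in water can lose most or all of its advantage in DMSO, while a low dose may shift either way. The screen could then discard its best treatment.

Begin by assigning soluble candidates to sterile water at every dose. Take up the others in DMSO and add water until you reach the lowest common percentage at which their top doses stay dissolved. Each vehicle needs its own infected sham, run concurrently. Drug-free liquids that require ions to nebulize can be supplemented with about 1 mM phosphate buffer.

Next, connect the vehicles with bridging arms. These are extra groups that receive soluble candidates, ideally all of them, in the DMSO vehicle at low and high doses. The high-dose bridge matters most and should be the last to be cut.

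For the analysis, define benefit as survival with treatment minus survival in the corresponding sham. Then estimate the following at each dose, with a confidence interval:

Interaction = benefit in DMSO − benefit in water.

Compare the two shams and fit a survival model containing a dose-by-vehicle term. Shams can agree despite an interaction, and small groups can leave a real one nonsignificant.

Where bridging reveals a vehicle difference, order candidates within each vehicle and describe other contrasts as comparisons of formulations. Survival that declines with dose in DMSO calls for an airway cell cytotoxicity assay and consideration of an alternative, such as nanoparticles, before rejection.

Support for this effect is sparse, and it supplies neither a proven mechanism nor a correction factor. Other drug classes, routes and solvent concentrations need their own bridges. If these exclude an important interaction, a common vehicle is reasonable.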